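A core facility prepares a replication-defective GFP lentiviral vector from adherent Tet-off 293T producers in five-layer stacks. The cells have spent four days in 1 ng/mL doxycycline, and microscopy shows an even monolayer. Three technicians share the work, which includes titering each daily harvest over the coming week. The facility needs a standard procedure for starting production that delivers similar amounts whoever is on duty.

The standard procedure should be to drain each stack gently and refill it at once with warm, doxycycline-free medium, omitting any rinse. If old medium makes up 2% of the refilled volume, only about 0.02 ng/mL remains, and the following day's exchange lowers that further. Although washing seems thorough, it tends to reduce the week's yield and widen batch differences, probably because each operator disturbs the fragile monolayer differently. The size of the benefit is poorly established. A facility can estimate it by comparing total infectious units from replicate washed and unwashed stacks.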